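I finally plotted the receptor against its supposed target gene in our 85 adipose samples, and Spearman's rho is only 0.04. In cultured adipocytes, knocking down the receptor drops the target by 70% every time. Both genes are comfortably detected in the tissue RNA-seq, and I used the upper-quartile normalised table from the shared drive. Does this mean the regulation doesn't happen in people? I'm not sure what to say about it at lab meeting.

No, it doesn't. Your knockdown shows that the target needs the receptor in cultured adipocytes, whereas the correlation asks whether natural differences in receptor mRNA predict the target across people. The first can easily be true without the second.

The likeliest explanation is that receptor mRNA is a poor measure of receptor activity. Ligand availability and protein regulation may matter more, and people may differ far less than your knockdown and control cells do. Look at the receptor's spread across samples, then score several other established targets and correlate that score with your gene. A positive result would support the pathway operating in tissue.

Next comes cell mixture. If either gene is also expressed in macrophages, endothelium or progenitors, bulk tissue can hide an adipocyte relationship. A human adipose single-nucleus atlas will tell you quickly. Depot, BMI, sex, fasting state and batch can also obscure it, so fit the log target against the log receptor with those you have, plus adipocyte and macrophage marker scores. Decide on that model beforehand so that you aren't hunting for a correlation.

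Upper-quartile normalisation can also hide a correlation. It applies one factor per sample, but even well expressed genes aren't always proportional to library size, and opposite leftover trends can cancel a real relationship. Get the raw counts and plot each normalised gene against log library size. If either trends clearly (rho beyond about ±0.22), add log library size to your model, and confirm any recovered correlation by qPCR or in array data.

Confirm how the shared table was processed and that its labels match your metadata. Checking XIST against recorded sex and ADIPOQ against PLIN1 is a quick test of both labels and data.

If it stays flat, the more direct experiment is to treat human adipose explants or primary adipocytes with an agonist or antagonist, if one exists, and measure the target. If your knockdown rests on one reagent, add a second or a rescue.

At lab meeting, show both results and say: "Knockdown reduces the target by 70% in culture, but the two mRNAs show no detectable correlation in 85 tissue samples (rho 0.04, 95% interval roughly -0.18 to 0.25). That is before adjustment, so I'm checking cell mixture and library size, and testing whether receptor activity predicts the target."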